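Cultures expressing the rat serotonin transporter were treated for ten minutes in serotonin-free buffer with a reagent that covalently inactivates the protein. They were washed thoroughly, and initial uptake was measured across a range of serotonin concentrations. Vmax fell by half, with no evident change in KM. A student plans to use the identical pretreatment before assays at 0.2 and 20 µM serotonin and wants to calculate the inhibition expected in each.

Predicting extra inhibition at 20 µM would be a mistake here. That gain arises when substrate enriches an inward-facing state favored by a reversible inhibitor, while noise hides the fall in KM. This reagent acted covalently and was washed away before serotonin arrived, so serotonin cannot change how much is bound.

If a fraction f of transporters survives with normal kinetics, then v = fVmax[S]/(KM + [S]). Dividing by the control rate leaves f at every substrate concentration. The usual reading holds, and the student should expect about 50% inhibition in both assays.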